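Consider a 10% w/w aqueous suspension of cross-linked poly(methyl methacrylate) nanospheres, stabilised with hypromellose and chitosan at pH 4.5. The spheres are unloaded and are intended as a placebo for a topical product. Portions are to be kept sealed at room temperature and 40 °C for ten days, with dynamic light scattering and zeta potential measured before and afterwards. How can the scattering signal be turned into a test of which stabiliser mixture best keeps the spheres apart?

Brownian motion makes the scattered intensity fluctuate. For identical spheres, the field correlation decays as exp(−Dq²τ), where D is the diffusion coefficient, q the scattering vector magnitude and τ the delay. The Stokes–Einstein relation then gives diameter as d = kT/(3πηD), with Boltzmann's constant k, absolute temperature T and viscosity η. For a mixture, the initial decay yields the Z-average. Clusters diffuse more slowly than single spheres, so aggregation raises this value.

The result mainly describes the prevailing nanoparticles. In concentrated, milled azelaic acid, micron-sized needles can grow alongside that population without spoiling the reading, which is why crystalline drugs need microscopy first. These spheres, however, are an insoluble, amorphous network carrying no drug. Nothing can crystallise, and the derivation can be applied directly.

Redisperse each sample, dilute it in matched medium and measure at 25 °C using that medium's viscosity. Calculate R = d(day ten)/d(day zero) for each storage temperature, and use polydispersity and zeta potential as supporting evidence. Choose the readily redispersed mixture with R nearest one.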